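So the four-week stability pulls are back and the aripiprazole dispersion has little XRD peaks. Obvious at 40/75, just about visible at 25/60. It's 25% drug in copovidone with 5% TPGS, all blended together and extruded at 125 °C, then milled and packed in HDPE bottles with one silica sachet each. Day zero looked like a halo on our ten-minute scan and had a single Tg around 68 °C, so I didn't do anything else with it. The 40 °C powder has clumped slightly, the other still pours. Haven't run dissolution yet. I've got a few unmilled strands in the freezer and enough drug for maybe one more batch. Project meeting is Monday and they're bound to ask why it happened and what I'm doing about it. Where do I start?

Start with the frozen strands, and save your last batch until you've examined them. My best bet is moisture-driven crystallization of a supersaturated dispersion. HDPE admits water, copovidone absorbs it, and TPGS lowers the Tg further, which fits the clumping. Residual seeds are also plausible, since 125 °C is below aripiprazole's melting point of about 140 °C and a ten-minute scan can miss a few percent.

Warm the strands while sealed, then use polarized microscopy and a long XRD scan. Crystals there point to incomplete dissolution during extrusion, while clean strands point to storage or milling. Run Karl Fischer and sealed-pan DSC on the strands and both pulls, looking for more water and a lower Tg. Match the peaks against aripiprazole forms, including the hydrate, and run dissolution to see whether performance has suffered.

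If you find seeds, extrude at 145 to 150 °C and check impurities. You can trial that by remelting a strand. If the strands are clean, mill some and compare bottles against desiccated foil pouches at 40/75, which costs no new drug.

On Monday, say that moisture is the leading suspect and you're checking for seeds. Propose a hotter final batch with 15 to 20% drug, little or no TPGS and foil packaging, with HPMCAS as the fallback, subject to a compatibility check.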